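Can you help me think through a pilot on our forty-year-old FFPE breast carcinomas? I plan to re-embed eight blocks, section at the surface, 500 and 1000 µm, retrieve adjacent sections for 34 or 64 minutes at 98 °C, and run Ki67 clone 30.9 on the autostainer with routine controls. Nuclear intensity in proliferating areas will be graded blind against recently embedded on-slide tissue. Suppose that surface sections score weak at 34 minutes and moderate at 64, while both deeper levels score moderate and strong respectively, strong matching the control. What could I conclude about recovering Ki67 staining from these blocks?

Two effects appear in these scores: cutting deeper gains one grade at either retrieval time, and longer retrieval gains one grade at every depth. This fits oxidation and moisture damage near the exposed face, together with crosslink masking throughout the tissue that additional heating can reverse.

The longer heating could conceivably create nonspecific nuclear signal. To explain a whole grade, however, that signal would have to be substantial, and it should also appear in resting stromal cells and quiescent epithelium. Sixty-four minutes is within ordinary autostainer practice, and the on-slide tissue receives the same treatment. Retrieval can expose endogenous biotin, but that signal is mainly cytoplasmic and irrelevant with biotin-free detection. Negative nuclei among positive tumour cells would dispose of this already unlikely explanation.

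Handling could also contribute to the depth effect. Re-embedding exposes tissue to wax at about 60 °C, but heat equilibrates quickly across a millimetre, so it should not create the gradient. The water bath, dewaxing, detection reagents and counterstain are common to all levels. Cut sections do lose antigenicity, although generally over weeks or longer, so prompt staining together makes that negligible.

Finally, strong is the top of a coarse scale, and chromogen signal saturates. Old tissue could match the control while retaining less antigen, with some faintly expressing nuclei still missed. That matters for a labelling index, but does not undermine an improvement in visible intensity.

The supported conclusion is that Ki67 staining in these blocks is recoverable to an intensity comparable with recent tissue by combining deeper sectioning with longer retrieval, while either alone gives partial recovery. Trimming about 500 µm and retrieving for 64 minutes is the sensible working protocol, since 1000 µm consumes more tissue without a visible gain. Whether the original percentage of positive cells is also restored would need separate validation.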